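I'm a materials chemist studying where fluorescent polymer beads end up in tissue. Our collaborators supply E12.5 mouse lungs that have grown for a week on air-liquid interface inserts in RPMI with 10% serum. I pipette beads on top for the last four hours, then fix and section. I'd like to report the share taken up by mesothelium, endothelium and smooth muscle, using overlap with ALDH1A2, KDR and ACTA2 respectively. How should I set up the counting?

Establish that your labels identify those cells before counting any beads. In lungs cultured this long, ALDH1A2 and KDR can stop following their usual distributions, so you could assign beads to the wrong cell type or miss real uptake. WT1, the obvious substitute for ALDH1A2, shares the problem. The evidence is qualitative and slim, which makes your own controls decisive.

1. Request several bead-free explants of the same final age, plus uncultured E14.5 lung, and stain them together.
2. Add EMCN as your preferred endothelial label. ACTA2 should remain useful, as should TAGLN, and POSTN if you want to show fibroblast matrix.
3. Accept a label only when it repeatedly marks the proper structure in the bead-free explants. Success in E14.5 tissue alone shows just that the stain works.
4. For each accepted cell label, divide the labelled bead-containing cells by all bead-containing cells. Leave the remainder unassigned.

Expect to describe uptake at the top by depth from the surface, with mesothelial uptake not assessable unless you validate a lineage label. A missing ALDH1A2 layer there is not by itself evidence of bead toxicity.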